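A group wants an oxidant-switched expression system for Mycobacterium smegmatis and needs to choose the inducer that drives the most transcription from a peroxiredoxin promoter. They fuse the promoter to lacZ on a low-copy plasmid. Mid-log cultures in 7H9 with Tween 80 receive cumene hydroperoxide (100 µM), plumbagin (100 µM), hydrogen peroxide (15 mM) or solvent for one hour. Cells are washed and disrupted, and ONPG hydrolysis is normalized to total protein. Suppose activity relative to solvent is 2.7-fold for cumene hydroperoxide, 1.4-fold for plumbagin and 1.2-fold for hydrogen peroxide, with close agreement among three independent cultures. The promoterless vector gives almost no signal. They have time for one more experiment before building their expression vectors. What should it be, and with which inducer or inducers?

Cumene hydroperoxide gives 2.7-fold, while the other two barely move the signal. Before ranking them, follow the path from promoter to yellow color. The cell must make the RNA, translate it and assemble an enzyme that remains active. The assay sees only the end of that chain, and an oxidant can interfere at every step.

Some explanations are easy to set aside. The promoterless vector is nearly silent, so background activity is an unlikely source. Washing removes most residual oxidant and colored plumbagin before the assay, and disruption removes differences in permeability to ONPG. Agreement among three cultures argues against noise, although a systematic bias would repeat just as neatly.

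The doses are harder to dismiss. Hydrogen peroxide is present at 15 mM, 150 times the concentration of the others. Catalase will remove some, but the initial exposure could stall translation or damage the enzyme. Plumbagin keeps generating oxidants as it cycles, and at 100 µM it could also suppress protein synthesis. Either culture might contain abundant new transcript and little new enzyme. Dividing by total protein cannot correct this, because most of that protein was made before treatment.

So the low values could mean either weak induction or strong induction in injured cells. Optimizing cumene hydroperoxide alone would leave that unresolved, and another enzyme reporter would share the weakness. The distinction matters practically, because an inducer masked by toxicity might be the best one at a gentler dose.

I would spend the experiment on RT-qPCR of lacZ RNA with all three inducers and solvent, at the existing doses, sampling at about fifteen minutes and one hour, and choose by transcript induction. Include controls without reverse transcriptase, since plasmid DNA amplifies too, and normalize to 16S rRNA, since housekeeping messages may fall under stress. I am confident that the present data cannot rank transcription, but unsure whether the winner will change. If it does, expect that inducer to need a lower dose to produce protein well.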